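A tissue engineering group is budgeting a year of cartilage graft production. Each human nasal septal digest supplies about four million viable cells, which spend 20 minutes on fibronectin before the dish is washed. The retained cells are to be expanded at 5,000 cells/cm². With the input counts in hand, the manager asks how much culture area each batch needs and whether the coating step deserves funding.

Retained counts arise from fibronectin binding, which extends well beyond progenitors. About half of septal cells attach, far exceeding articular or progenitor marker predictions. Hence area = 0.55 × input ÷ density, or 440 cm².

Such broad capture implies little enrichment. Accordingly, cultured attached, unattached and unsorted cells have similar growth and stem cell markers, and attachment has shown no matrix benefit over unsorted cells. Collagen expression and the multipotency of unattached cells remain disputed. Because laboratories disagree, count your own yield and compare matrix, collagens and differentiation in all three populations before funding the step.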